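Sugar and sulfur analyses are meant to establish that a powder sold as fucoidan really is that seaweed polymer. Some products contain none that is detectable, yet give a believable molecular weight. Skip the analyses, and I could be describing another substance under fucoidan's name.

My other reading concerns resistant starch, the fraction of flour that survives digestion. Amylase lots of equal labelled activity can give very different values, possibly because something in wholemeal hinders certain lots. Flours shift unequally, so even their ratios change, while kit controls barely move.

In both, the label and the routine check leave out something that decides the result. Now for my own job.

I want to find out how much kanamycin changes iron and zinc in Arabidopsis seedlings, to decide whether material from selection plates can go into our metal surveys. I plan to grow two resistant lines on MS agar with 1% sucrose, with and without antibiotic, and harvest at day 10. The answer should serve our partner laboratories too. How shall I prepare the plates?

"MS" is another label that different makers fill differently, so my answer could belong to one supplier. The medium is my fucoidan powder, and my lines are the flours that needn't shift together. Elemental analysis would be my falsely reassuring check, since it can't identify an organic additive.

There is such an additive: one commercial MS has 50 µM citrate, which the standard recipe lacks. Citrate can lower seedling iron on top of kanamycin's effect, and can separate genotypes in zinc. I might pass on low iron values, or a difference between lines, as typical of all selection plates.

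I'll therefore make MS from individual salts and divide it into 0, 50 and 100 µM citrate, all at pH 5.7, each with and without kanamycin. Both lines go on all six media, with three pools of about 200 seedlings apiece. I'll report the antibiotic's effect separately at each citrate level.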